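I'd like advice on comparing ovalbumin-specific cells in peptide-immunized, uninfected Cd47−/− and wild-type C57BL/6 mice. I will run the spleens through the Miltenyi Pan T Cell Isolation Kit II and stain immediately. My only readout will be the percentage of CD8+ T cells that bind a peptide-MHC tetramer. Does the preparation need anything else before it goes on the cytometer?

Your percentage comes from counting tetramer-binding events inside a CD3+CD8+ gate. Immature NK cells do escape this kit, lacking its targets, and knockouts carry more. That matters in stimulated cultures, where NK1.1+ cells also divide and you need T and NK staining, equal T-cell inputs and a gated readout.

In your assay, those CD3−CD4−CD8− cells enter neither the numerator nor the denominator. Gate live CD3+CD8+ singlets, set the threshold with an irrelevant tetramer, and divide positive events by all events in that gate. Go ahead without further purification.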